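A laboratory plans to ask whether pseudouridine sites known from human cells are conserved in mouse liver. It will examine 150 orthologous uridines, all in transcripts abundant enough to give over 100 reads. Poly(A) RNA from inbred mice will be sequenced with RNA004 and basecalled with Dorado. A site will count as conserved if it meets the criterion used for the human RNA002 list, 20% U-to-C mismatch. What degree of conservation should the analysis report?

Poor expression in liver is the first worry for most readers, but the chosen transcripts are abundant.

The weaker point is a threshold carried from one instrument to its successor, when the quantity it measures is the first instrument's tendency to be wrong. Keeping the number fixed looks consistent. Yet if the successor is wrong less often, the same number becomes a much harsher test.

In this design only the mouse sites face that harsher test. RNA004 can read a fully modified position with mismatch far below 20%. We should therefore suspect that conservation will be underestimated, and a change of chemistry mistaken for evolutionary divergence. The size of the shortfall cannot be predicted, because synthetic evidence is thin and results from different laboratories are mixed. To check, run several mouse contexts as matched modified and unmodified oligonucleotides, and see whether the modified versions fail the criterion.

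The mouse sites should be scored without any mismatch requirement, and without treating C calls as pseudouridine. Run Dorado's pseudouridine model on both liver RNA and unmodified in vitro transcripts, with identical thresholds. At each non-variant site with at least 20 valid reads, subtract the control's rate for that 9-mer from the modified fraction. Keep sites reaching 20%, and assign high confidence only where an independent method supports them in mouse liver.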